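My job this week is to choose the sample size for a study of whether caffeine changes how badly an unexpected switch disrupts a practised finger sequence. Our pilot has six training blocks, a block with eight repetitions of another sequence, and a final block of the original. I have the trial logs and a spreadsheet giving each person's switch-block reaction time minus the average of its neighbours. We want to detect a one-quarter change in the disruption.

These times come from people who keep adjusting. They start adapting within two or three repetitions, then need about as long to readjust. The spreadsheet probably understates disruption from both sides, distorting my target effect.

I will plot median correct times by repetition. Initial cost is the median of the first two switch repetitions minus that of late training. Adaptation (early minus late switch) and recovery (early minus late return) stay separate. I will size the study using initial cost and its own variance. The window is unvalidated, so a flat switch curve would favour whole-block scoring.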